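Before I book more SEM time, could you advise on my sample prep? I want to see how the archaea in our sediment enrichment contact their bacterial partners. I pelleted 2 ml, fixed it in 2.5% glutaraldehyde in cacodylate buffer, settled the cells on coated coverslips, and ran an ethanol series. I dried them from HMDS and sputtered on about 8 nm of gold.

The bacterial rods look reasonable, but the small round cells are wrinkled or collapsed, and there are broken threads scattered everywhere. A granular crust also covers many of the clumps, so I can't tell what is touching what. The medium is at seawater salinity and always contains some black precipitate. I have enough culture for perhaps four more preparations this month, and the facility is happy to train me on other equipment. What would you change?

I'd switch to gentler handling and critical point drying. The collapse suggests drying or osmotic damage, the threads are probably appendages broken during pelleting or drying, and the crust is probably iron sulfide, perhaps with salt.

1. Skip the pellet. Let coarse precipitate settle briefly, transfer with a wide-bore tip, and let cells attach to poly-L-lysine coverslips, anoxically if needed.
2. Fix in place with 2.5% glutaraldehyde in buffer matched to the medium's salinity.
3. Rinse in matched buffer, postfix in 1% osmium tetroxide for an hour, then step down to water to remove salts.
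4. Dehydrate from 30% to 100% ethanol and critical point dry, never letting the surface meet air.
5. Coat with 2 to 4 nm of platinum or iridium, which is finer than gold, and image at 1 to 3 kV on a field emission instrument.

First, run EDS on an existing stub. Iron and sulfur indicate precipitate, while sodium and chlorine mean more rinsing. Then split one preparation between HMDS and critical point drying, saving three for refinements.

If cells still collapse, ask about cryo-SEM. If minerals still hide the contacts, use resin sections or FIB-SEM. Run FISH on a parallel sample too, since shape alone won't identify the archaea.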